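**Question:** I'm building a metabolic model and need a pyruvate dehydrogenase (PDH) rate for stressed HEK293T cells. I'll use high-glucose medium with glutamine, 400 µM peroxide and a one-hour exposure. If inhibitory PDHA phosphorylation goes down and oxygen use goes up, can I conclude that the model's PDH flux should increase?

**Best answer:** You'd be converting markers into a rate, and markers promise too much when other necessary steps falter. Certain mutant mouse livers stain for the enzyme that makes carbon tetrachloride harmful yet escape detectable injury, possibly because they activate too little.

Your blot, like that stain, shows only apparent capability, and the extra oxygen may be burning glutamine. Your model would send too much carbon through PDH.

Peroxide most likely slows PDH, because reversible oxidation of three cysteines in its DLAT subunit beats the effect of dephosphorylation. Experience varies among labs, so check yours. Feed treated and untreated cells carbon-13 glucose for five to ten minutes, calculate labelled citrate over labelled pyruvate, and let that comparison set the direction in your model.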